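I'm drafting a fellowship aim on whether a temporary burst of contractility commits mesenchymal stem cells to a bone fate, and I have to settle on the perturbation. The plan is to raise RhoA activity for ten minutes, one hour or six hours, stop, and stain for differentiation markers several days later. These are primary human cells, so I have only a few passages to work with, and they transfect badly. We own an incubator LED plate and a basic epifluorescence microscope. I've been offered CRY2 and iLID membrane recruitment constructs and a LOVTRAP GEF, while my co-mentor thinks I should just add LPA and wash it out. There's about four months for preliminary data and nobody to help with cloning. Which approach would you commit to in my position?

I'd commit to LPA and washout. With four months, few passages and no cloning help, delivering an optogenetic construct could consume your whole window.

1. Validate the pulse first. After overnight low serum, try 1 to 10 µM LPA with fatty acid free BSA. Stain phospho-myosin light chain at each pulse's end and 1, 6 and 24 hours after washout. The six hour pulse may need replenishing.

2. Test specificity, since LPA also signals outside RhoA. Include vehicle, continuous LPA, and 10 µM Y-27632 during the pulse, with and without LPA. Wash all wells identically.

3. Read alkaline phosphatase at day 7 and Alizarin Red around day 21, ideally in three donors. Keep seeding density fixed and include full osteogenic medium as a positive control.

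Serum contains LPA, so pilot charcoal-stripped serum for the chase. If LPA's response is too brief, Rho Activator II can test sufficiency, but its covalent action prevents a clean stop.

Propose optogenetics for the funded period, using lentiviral iLID with your LED plate because it reverses within minutes. I'd pilot it now only if the offered construct is already lentiviral and carries a RhoA GEF. LOVTRAP would need recapture checked cell by cell first, since its plain TOM20-LOV2 anchor tends to aggregate and may leave GEF free after your pulse ends.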